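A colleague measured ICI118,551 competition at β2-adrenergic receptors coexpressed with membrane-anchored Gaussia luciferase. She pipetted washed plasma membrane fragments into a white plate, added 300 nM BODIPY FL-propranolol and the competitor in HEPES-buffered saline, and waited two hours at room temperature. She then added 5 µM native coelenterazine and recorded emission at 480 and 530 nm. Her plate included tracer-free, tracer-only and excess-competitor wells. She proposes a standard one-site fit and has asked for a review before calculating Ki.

Her incubation is appropriate, and she should go ahead with the fit.

This receptor and competitor do cause trouble in living cells. There, bystander BRET depends on the amount of receptor at the surface, which can grow even when dominant-negative dynamin suppresses endocytosis. During a long room-temperature incubation, low ICI118,551 concentrations elevate the signal, and the remedy is to incubate on ice. Export of internal receptors is the suspected, unconfirmed reason.

Her wells, however, contain washed membrane fragments. These have no cell interior or working transport pathway to supply more receptor, so that reason for chilling does not apply. She can finish in the usual way.

1. She should divide each 530 nm reading by its 480 nm partner, which largely corrects for differences in light output between wells.
2. She should subtract the mean tracer-free ratio, then divide by the corrected tracer-only ratio and multiply by 100.
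3. She should confirm that excess competitor lowers the signal by clearly more than the scatter among replicates. This establishes the specific binding window, which tends to be small with this readout.
4. She should plot all the points against log concentration and, after the routine check that they decline smoothly, fit Y = bottom + (top − bottom)/(1 + [competitor]/IC50). The residuals should show no systematic pattern.
5. She should convert the midpoint using Ki = IC50/(1 + 300 nM/Kd). The tracer Kd should come from the same membrane preparation, in the same buffer, at room temperature.

As in any equilibrium binding assay, the conversion assumes that binding has settled and that the membranes take up only a small share of each ligand. A later time point and a smaller amount of membrane will check those assumptions. Her report should give the Ki with its uncertainty, the preparation and the temperature. She has no need to repeat the plate on ice.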